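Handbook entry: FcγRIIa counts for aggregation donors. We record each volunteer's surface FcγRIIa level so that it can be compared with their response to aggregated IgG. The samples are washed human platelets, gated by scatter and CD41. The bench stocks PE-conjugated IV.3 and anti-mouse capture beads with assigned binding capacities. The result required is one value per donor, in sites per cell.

Staining with saturating IV.3 is standard, but overcounts when cells also carry FcγRIIb, which then needs pre-blocking with aglycosylated 2B6. Platelets lack FcγRIIb, so proceed normally.

1. Titrate IV.3 on platelets and beads, because they may saturate differently.
2. Stain both at one saturating concentration, omitting 2B6, since it has nothing to block.
3. Convert fluorescence using the log-log bead fit, and subtract converted fluorescence-minus-one background to obtain antibody-binding sites.

Reports of the cross-reactivity vary. Before extending this protocol to leukocytes, check B-cell staining with and without 2B6.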